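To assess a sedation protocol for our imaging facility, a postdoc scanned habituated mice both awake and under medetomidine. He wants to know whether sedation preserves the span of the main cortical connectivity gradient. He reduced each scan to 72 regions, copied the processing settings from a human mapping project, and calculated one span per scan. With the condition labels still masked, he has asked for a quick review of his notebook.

Vary the kernel and density before trusting any verdict that the span is preserved. The notebook uses only normalized angle with 10% of each row retained. On coarse parcellations, this can leave real contraction undetected, perhaps because so little contrast survives. The facility could then approve a protocol that alters the very thing it measures.

While still masked, declare cosine at 10% density the main analysis. Keep the existing run and add normalized angle at 50% and 90% density, using BrainSpace sparsity values of 0.5 and 0.1. Alpha can remain 0.5, as adjusting it seldom achieves much. Test every affinity graph for disconnected pieces, which can inflate the span, and increase density for all mice if any appear.

After unmasking, compare maximum-minus-minimum scores within each mouse and pipeline. Present every standardized effect with its interval. A claim of preservation requires intervals that exclude meaningful shrinkage across these pipelines.

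The basis for preferring cosine is slim and comes from monkeys, so check whether the variants agree in direction in mice.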